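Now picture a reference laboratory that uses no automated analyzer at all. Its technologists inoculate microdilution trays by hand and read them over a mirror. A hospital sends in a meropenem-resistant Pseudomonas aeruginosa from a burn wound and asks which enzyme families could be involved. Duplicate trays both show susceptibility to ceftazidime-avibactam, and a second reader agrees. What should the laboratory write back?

An MIC reflects what an enzyme does in that particular broth. Class B enzymes, the metallo-β-lactamases, require zinc, and some strains with functional ones test susceptible at the levels standard broth provides. Pipetting by hand changes none of that. How often carriers slip through differs between collections, so the laboratory should leave class B open and run PCR for VIM, IMP and NDM. If a gene turns up, flag the susceptible result as unreliable. Then look for carbapenem inactivation that EDTA blocks before you hold zinc responsible, because the gene itself might be defective.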